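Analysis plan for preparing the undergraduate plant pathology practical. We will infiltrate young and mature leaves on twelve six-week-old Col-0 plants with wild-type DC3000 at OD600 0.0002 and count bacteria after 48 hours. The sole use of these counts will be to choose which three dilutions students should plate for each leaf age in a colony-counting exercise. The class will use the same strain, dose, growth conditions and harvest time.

Choice of strain. Wild-type counts can mislead when they are used to decide whether leaf ages are equally resistant. In Col-0, wild type can reach similar levels at both ages while a coronatine-deficient mutant grows more in young leaves. Results on this differ between labs, so a resistance study should run both strains and check the pattern in its own plants. Our purpose is only to learn the load that wild type reaches at the class dose and time. Its own counts are the right measure, and the mutant could not help us choose dilutions.

1. Select one young and one mature adult leaf per plant, beyond leaf ten. Young leaves should still be growing, and mature leaves should be full-sized without senescence. Record their positions so that class material can be matched.

2. Syringe-infiltrate wild type at the stated dose in 10 mM MgCl₂. Sample additional leaves of each age at day zero, and correct delivery if their starting counts differ.

3. At 48 hours, punch discs of known area and grind them in the volume the students will use. Plate a tenfold dilution series wide enough to give countable plates from every sample.

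4. Calculate CFU/cm² as colonies × dilution factor × total extract volume, divided by the product of plated volume and total disc area. Use the same units for both volumes.

5. For each age, report mean log₁₀ CFU/cm², its confidence interval and the range across plants. The range matters because each student will handle a single sample.

6. Identify the dilution expected to give roughly 30 to 300 colonies per spread plate, and confirm that it and its two neighbors cover that range of loads.

Similar counts will mean that one dilution scheme serves both ages, and the handout will make no claim about susceptibility. We will use wild type alone and assign the three dilutions from its counts.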